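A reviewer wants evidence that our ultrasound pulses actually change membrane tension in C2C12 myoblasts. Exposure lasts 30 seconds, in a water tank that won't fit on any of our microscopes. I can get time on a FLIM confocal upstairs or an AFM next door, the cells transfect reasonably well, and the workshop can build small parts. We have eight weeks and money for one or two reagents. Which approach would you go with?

I would use Flipper-TR, fixing the cells at the tank and imaging them on the FLIM confocal. Tension can relax during the trip upstairs, but lifetime differences can survive if cells are stained alive and fixed while still perturbed. This is unproven for C2C12 and ultrasound, so in week one check that cells fixed while swollen in half-strength PBS read higher than fixed isotonic controls.

- Stain subconfluent cells with 1 µM Flipper-TR for 40 minutes at 37 °C in serum-free medium.
- As exposure ends, fix in 4% paraformaldehyde for 15 minutes at room temperature, with suitable containment, and rinse twice. Fix another set after ten minutes of recovery.
- Include an identically fixed sham and two or three pressures, with several dishes each on at least three days.
- Image after a consistent delay. Excite at about 485 nm and 20 MHz, collecting at 575 to 625 nm. Pool membrane pixels, fit two exponentials and report changes in the longer lifetime, without converting to absolute tension.
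- Measure the temperature rise and reproduce it without ultrasound, because Flipper reports lipid packing and warming alone shortens its lifetime.

Allow three weeks for piloting and any building, three for experiments and two for analysis.

If either the osmotic or ultrasound pilot shows nothing, image live, since fixation may miss brief changes. Ask the workshop for a holder with a water-filled coupling cone that aims your transducer, or a smaller one of the same frequency, into an imaging dish. Angle it and use polymer-bottomed dishes to reduce standing waves, then check with a hydrophone that the pressure matches your tank. Record the same cells before, during and after exposure in 5 to 10 second bins.

If neither works by week three, spend your second purchase on CaMPARI2. Illuminating transfected cells with 405 nm light during sonication in your existing tank gives a lasting record of calcium elevation that you can image upstairs. Include light-only controls and, if you can borrow some, GsMTx4 to test for mechanosensitive channel involvement. This evidence is indirect, so you would need to soften the tension claim.

AFM tether pulling is the better choice only if you claim that the change persists for many minutes after exposure.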